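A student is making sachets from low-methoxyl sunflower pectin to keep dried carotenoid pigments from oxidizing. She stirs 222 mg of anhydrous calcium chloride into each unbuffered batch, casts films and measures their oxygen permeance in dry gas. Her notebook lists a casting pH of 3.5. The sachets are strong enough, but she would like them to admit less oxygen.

**What might limit her barrier?**
Calcium chloride lowers the pH to pectin's pKa, about 3.5. The ionized fraction, 1/(1 + 10^(pKa − pH)), is then only half, and calcium bridges need ionized carboxyl groups.

**What should she change?**
She should supply the same 2.0 mmol of calcium as 372 mg anhydrous propionate or 352 mg acetate monohydrate. Expect pH 4.4–4.8 and lower permeance, probably through additional crosslinking.

**Is improvement guaranteed?**
No, results differ between laboratories. She should compare permeance multiplied by thickness against replicate chloride films at her storage humidity.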